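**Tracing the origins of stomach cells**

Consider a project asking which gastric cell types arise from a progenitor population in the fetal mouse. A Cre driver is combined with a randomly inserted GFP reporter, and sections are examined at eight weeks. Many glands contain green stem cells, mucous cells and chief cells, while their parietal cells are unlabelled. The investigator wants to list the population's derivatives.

The telling detail is that labelled stem cells lack one expected class of progeny. Labelling requires both recombination and lasting, detectable expression, so the reporter may be failing in parietal cells. Another driver would inherit that weakness.

The postnatal nose illustrates the danger. Whether driven by P0-Cre or Wnt1-Cre, CAG-CAT-EGFP can mark surrounding cells yet skip receptor neurons, some of which P0-Cre reveals with ROSA26-lacZ. Reports are mixed and the cause is unproven, so test your own tissue.

Begin by breeding the existing driver to a reporter with a different locus and promoter. Next, activate each reporter with germline Cre and determine the labelled share of marker-positive parietal cells at eight weeks. A share well below 100% makes a negative uninformative. Because this establishes expression only, also confirm recombination using a Cre known to act in gastric progenitors at the same fetal stage.

Stain both reporters with antibodies, set thresholds on Cre-negative stomach, and sample widely in every animal. If the reporters disagree, sort unlabelled parietal cells for genomic PCR. A recombined allele indicates failed expression or detection.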